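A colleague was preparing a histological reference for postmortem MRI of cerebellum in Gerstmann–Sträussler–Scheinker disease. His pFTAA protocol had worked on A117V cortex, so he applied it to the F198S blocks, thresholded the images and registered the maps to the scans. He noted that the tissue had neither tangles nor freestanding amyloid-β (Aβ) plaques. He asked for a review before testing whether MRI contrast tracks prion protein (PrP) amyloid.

Most people would begin by correlating those maps with the scans, trusting that nothing except PrP remained for the dye to bind. Yet pFTAA can fail to label F198S cerebellar cores and instead stain a surrounding shell, probably Aβ. Such shells need neither tangles nor separate Aβ plaques, and success with A117V does not transfer. Whole plaques cover roughly twenty times the area of their cores, so his maps could run high where shells are abundant and low where they are scarce.

He should rebuild the reference from adjacent sections stained with thioflavin S and with antibodies to mid-region PrP and Aβ. He should retain thioflavin-positive, PrP-positive cores, cut away Aβ shells, and compute 100 × retained area / sampled tissue area for each MRI region. PrP immunostaining alone would add diffuse, nonamyloid material.

The shell's identity is inferred from matching patterns in very little tissue. He can test it by combining pFTAA with Aβ immunolabelling, using his A117V cortex as the dye control. The correlation should wait for the new maps.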